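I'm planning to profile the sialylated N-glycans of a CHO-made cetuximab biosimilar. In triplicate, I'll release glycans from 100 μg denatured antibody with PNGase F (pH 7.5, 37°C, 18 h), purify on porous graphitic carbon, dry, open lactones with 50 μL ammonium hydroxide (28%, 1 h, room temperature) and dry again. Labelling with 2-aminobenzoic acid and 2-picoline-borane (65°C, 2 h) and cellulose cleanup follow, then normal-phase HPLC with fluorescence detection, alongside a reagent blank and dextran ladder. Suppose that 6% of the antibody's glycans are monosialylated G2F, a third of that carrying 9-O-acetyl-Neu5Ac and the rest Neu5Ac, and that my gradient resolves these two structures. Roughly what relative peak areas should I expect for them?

Let's start with the arithmetic. Each glycan gets one fluorophore, so area roughly tracks molar abundance. If both structures survived, we would see 4% for the Neu5Ac form and 2% for the 9-O-acetyl form, a ratio of 2:1.

Now suppose we get the wrong ratio despite a clean blank, a good ladder and tight triplicates. Working backwards, could labelling be responsible? Two hours at 65°C in acidic reagent can remove some sialic acid, but that loss is usually small and affects both structures, so it should barely move the ratio.

One step earlier we reach the ammonia. It opens lactones because they are esters, and the 9-O-acetyl group is also an ester. To keep most of it, we would need a half-life well over an hour in 28% ammonium hydroxide, at around pH 12 with a huge excess of nucleophile. These are effectively de-O-acetylation conditions, so we should expect nearly complete removal. The N-acetyl amide and glycosidic bonds survive, leaving ordinary Neu5Ac G2F. Neither the blank nor the dextran ladder contains an O-acetylated sialic acid to reveal this, and all three replicates will be converted alike.

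So we should expect the Neu5Ac form at about 6% of total glycan area and little or no 9-O-acetyl peak, however well the gradient resolves them. To measure the original split, we would omit the ammonia, keep the release short and near neutral, and carry an O-acetylated reference through to check recovery, watching for residual lactone peaks. An ammonia-treated aliquot then helps with assignment, since the acetylated peak should collapse into its parent. Mild acid release and DMB labelling of sialic acids from the intact antibody would confirm O-acetylation independently.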